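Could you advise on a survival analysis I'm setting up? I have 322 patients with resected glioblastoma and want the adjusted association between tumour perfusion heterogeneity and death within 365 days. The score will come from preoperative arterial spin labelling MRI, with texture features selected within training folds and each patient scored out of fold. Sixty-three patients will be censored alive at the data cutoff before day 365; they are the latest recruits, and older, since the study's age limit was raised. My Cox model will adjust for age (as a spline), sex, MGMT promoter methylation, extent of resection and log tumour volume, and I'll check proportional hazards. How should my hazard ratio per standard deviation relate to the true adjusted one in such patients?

The main question is whether censoring 63 of 322 patients, about 20%, distorts the estimate when those patients are older and probably at higher risk. A Cox model requires censoring to be independent of death time given its covariates. Here censoring is set by recruitment date and the data cutoff, and its link to prognosis runs through age, which is modelled flexibly. These patients contribute correctly to the risk sets for as long as they are observed. A pooled Kaplan–Meier estimate of one-year survival could be optimistic, but the adjusted hazard ratio does not share that problem.

Bias would require late recruits to differ in prognosis beyond the covariates, in a way related to the score, or the score's effect to differ markedly with age. Nothing described suggests either. Even if the true hazard ratio were 1.2 in a fifth of the information and 1.4 in the rest, the pooled value would be about 1.36, and incomplete follow-up would shift it by only part of that small gap.

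Out-of-fold scoring also prevents each patient's own outcome from shaping their score, removing the main source of optimism.

Provided proportional hazards is reasonable, the hazard ratio per standard deviation should approximate the true adjusted value for this score, with no material bias from censoring. All 322 patients should be retained without censoring weights. The cost is precision: with roughly 110 to 140 deaths, the 95% interval would extend by a factor of about 1.2 either way.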